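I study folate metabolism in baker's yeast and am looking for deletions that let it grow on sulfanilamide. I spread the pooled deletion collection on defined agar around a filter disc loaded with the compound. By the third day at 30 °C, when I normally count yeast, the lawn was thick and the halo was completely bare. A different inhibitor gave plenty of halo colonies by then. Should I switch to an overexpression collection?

Keep those plates first. In E. coli, sulfonamide-resistant mutants can need about a week to appear inside a zone, even though they grow normally without drug and other drug classes give colonies in two days. Your lawn and your other inhibitor therefore cannot tell you when to count.

That timing is not established for yeast, so measure it. Follow library and parent-only plates for at least a week, protected from drying, and score when the library's excess of halo colonies stops rising. Until then, your bare halo is inconclusive.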